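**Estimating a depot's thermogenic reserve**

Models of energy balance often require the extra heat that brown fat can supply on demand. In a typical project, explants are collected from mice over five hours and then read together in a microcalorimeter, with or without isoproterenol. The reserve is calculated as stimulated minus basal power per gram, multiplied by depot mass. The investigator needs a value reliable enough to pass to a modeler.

The reserve depends on how the explants wait. Place them immediately in nutrient-containing DMEM at 37 °C, where basal output shows no detectable decline for up to six hours. Ice, even with mitochondrial preservation buffer, can halve that output despite rewarming while sparing stimulated output. If stimulation normally doubles a baseline B, the calculated reserve then grows from B to 1.5B, although the tissue appears to respond beautifully. Because evidence for warm holding is limited, compare basal power per gram in held and fresh pieces before passing on the estimate.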